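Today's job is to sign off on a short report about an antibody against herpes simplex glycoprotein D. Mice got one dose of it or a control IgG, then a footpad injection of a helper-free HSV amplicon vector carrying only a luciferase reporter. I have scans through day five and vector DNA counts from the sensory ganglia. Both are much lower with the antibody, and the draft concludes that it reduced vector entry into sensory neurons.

Is five days enough? With a replicating neurotropic virus, I would want months before accepting lasting protection, since one dose can merely postpone disease, with rebound after two to three weeks and deaths past two months. Reports on that are mixed, so I would check it directly in such a model.

But a helper-free amplicon cannot produce progeny. Nothing is multiplying in the footpad while the antibody wanes, so the early reading stands. I will check the usual group comparisons of signal and vector DNA, then approve the report.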